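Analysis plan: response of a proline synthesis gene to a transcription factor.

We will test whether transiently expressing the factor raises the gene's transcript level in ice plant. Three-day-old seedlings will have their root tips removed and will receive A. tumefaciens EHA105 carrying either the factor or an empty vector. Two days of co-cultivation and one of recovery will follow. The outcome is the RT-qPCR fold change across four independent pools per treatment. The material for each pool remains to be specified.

The cut is at the root, but EHA105 gives expression mainly in the cotyledons of these seedlings, and roots show no detectable GUS staining. Cutting raises the transformation rate without predicting the expressing organ. Every pool, including controls, will therefore contain only cotyledons, blotted and frozen immediately. Roots could make an active factor look inert, and whole seedlings would probably shrink the fold change. Because this pattern rests on limited evidence, we will confirm it by staining whole seedlings infected alongside ours with intron-containing GUS before we interpret any comparison.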